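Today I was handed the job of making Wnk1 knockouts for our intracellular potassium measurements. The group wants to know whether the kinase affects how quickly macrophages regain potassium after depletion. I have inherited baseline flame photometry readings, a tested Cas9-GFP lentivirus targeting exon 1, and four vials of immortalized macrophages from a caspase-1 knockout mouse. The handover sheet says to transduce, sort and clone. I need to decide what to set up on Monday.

Will the nulls grow out? I would doubt it in immortalized macrophages with an intact NLRP3 pathway, where losing WNK1 probably leads to pyroptosis. These cells lack caspase-1, which drives that death, so I can follow the sheet.

I will transduce on Monday, then sort single green cells and screen 30–40 clones by sequencing and immunoblot. Roughly a fifth may be null, though that is a loose estimate that my first screen will test. Control clones from these same vials will provide the potassium comparison.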